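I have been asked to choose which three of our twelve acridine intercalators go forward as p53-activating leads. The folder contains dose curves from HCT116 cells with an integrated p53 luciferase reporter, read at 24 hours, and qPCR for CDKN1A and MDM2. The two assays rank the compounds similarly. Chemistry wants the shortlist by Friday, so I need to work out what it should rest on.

I can't rank on that agreement. Intercalators that destabilize nucleosomes can raise both readouts without p53, so I might be selecting for chromatin damage. I'll repeat both assays in matched wild-type and p53-knockout cells, comparing fold induction and absolute increase per cell. Etoposide, which damages DNA without evicting histones, should activate only the wild-type reporter. Compounds whose response disappears in the knockout qualify as p53-dependent, while persistent induction reveals a p53-independent component. Findings differ between labs, so I need to check our own series before ruling anything in or out.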